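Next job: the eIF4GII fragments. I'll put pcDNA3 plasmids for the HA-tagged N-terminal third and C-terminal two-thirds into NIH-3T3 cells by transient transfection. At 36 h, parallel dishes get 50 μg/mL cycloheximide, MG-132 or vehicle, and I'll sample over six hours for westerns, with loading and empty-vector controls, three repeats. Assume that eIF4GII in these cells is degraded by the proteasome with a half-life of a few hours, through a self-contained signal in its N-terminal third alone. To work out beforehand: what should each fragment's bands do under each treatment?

I'll take three hours as a working half-life, giving a decay constant of about 0.23 per hour. The N-terminal fragment carries a self-contained signal, so it should inherit roughly that turnover, while the C-terminal fragment loses it. Cycloheximide at 50 μg/mL stops translation within minutes, and MG-132 at a usual dose acts well within an hour, so both are fast against a six-hour window spanning two half-lives.

Could the tag or plasmid expression distort this? HA is only nine residues, has no lysines and sits on both fragments. To erase the contrast, it would have to mask the signal or destabilise the other fragment severalfold, and nothing here suggests either. Overexpression might give me very roughly a million copies per transfected cell, so a few thousand would be degraded per minute. Against several hundred thousand proteasomes, that is a small load. A scarce targeting factor could saturate sooner and lengthen the half-life, but it would have to be heavily swamped to hide the decay altogether.

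I also wonder whether synthesis holds up under MG-132. With complete inhibition and unchanged synthesis, the unstable fragment would gain 23% of its starting level each hour, reaching about 2.4-fold at six hours. Proteasome stress dampens translation, so the rise may be smaller, but its direction should hold.

With cycloheximide, then, I expect the N-terminal band to fade to about half at three hours and a quarter at six, depending on the actual half-life. With MG-132 it should strengthen by roughly 1.5- to 2.5-fold, possibly with a faint ubiquitinated smear above it. The C-terminal band should change little with either drug and may start out stronger. Both should stay roughly steady in vehicle, and empty-vector lanes should show neither band.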